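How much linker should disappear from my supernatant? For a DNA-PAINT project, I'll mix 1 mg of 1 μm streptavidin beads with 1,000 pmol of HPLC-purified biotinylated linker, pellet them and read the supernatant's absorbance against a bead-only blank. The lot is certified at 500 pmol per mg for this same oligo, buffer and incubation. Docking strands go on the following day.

Best answer. Competition from free biotin is the usual fear, but purification removes it.

Predicting from capacity can mislead when further molecules must get into a filled surface. With docking strands added, imagers can find about a thousandth of the nominal sites on such beads. Crowding is an untested explanation, but whatever the reason, that shortfall concerns a count requiring two hybridizations.

Your reading requires neither. A linker that leaves solution registers whether or not anything can pair with it later, and its uptake is exactly what the certificate describes. Go ahead with that figure, and expect to lose about 500 pmol, so that the absorbance roughly halves.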